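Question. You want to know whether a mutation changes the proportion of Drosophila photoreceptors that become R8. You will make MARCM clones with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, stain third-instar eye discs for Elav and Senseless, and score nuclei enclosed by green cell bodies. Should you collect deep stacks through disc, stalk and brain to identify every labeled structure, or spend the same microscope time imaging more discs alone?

Model answer. Green is being used as proof of clone membership, on the assumption that everything else is switched off. Things switched off can remain active, as when the enzyme CaMKII lingers in mouse muscle stem cells after its genes are deleted, probably masking their importance. Here, too, the shutdown has an exception: Bolwig's nerve, the larval optic nerve, expresses GFP despite Tub-Gal80 and adds a false projection to axon counts.

To bias a result, though, the stray signal has to enter the measurement. The nerve crosses the disc, but its cell bodies lie near the mouth hooks. However bright it is, it contributes no nuclei to this count.

Choose more discs. Calculate the Senseless-positive fraction of green, Elav-positive cells, and compare mutant with wild-type clones in the usual way.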